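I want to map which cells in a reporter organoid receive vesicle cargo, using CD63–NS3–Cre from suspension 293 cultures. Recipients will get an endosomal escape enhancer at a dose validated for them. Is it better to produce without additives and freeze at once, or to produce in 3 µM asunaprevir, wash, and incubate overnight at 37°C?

Endosomal trapping is the usual fear, but your validated enhancer addresses that. More important is that one option holds back a processing step and expects to catch up later. If isolated particles do not resume processing, they arrive carrying an unfinished payload.

Cre loaded under asunaprevir is such a payload. It remains almost entirely joined to CD63, and warming the vesicles for as long as 72 hours does not appreciably change that, for reasons still unsettled. Cells receiving it could stay dark, and your map would undercount them.

Choose production without additives. The uninhibited cassette appears to cut slowly enough for both sorting and release to occur. Collect at 48 hours, keep the isolation at 4°C and freeze at −80°C. Before committing organoids, blot for free Cre and check that proteinase K destroys it only when detergent is present. If it is scarce, change the production conditions or linker, because incubation afterwards will not supply more.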